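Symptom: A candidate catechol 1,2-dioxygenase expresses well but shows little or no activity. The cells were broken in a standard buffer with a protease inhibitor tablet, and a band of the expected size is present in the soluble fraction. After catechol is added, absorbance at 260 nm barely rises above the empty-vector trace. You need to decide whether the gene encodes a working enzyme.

A lysate's rate reflects its handling as well as its gene. Roche cOmplete EDTA-free can leave under a tenth of the activity. That evidence comes from one yeast enzyme, so test yours before blaming iron loading or annotation. Split a fresh pellet, lyse it cold with and without cocktail, omit EDTA, and assay promptly without freezing. Add cocktail to some inhibitor-free lysate, matching the original dose and exposure time. If activity appears on omission and falls on addition, score the gene functional. Desalting old lysate is no substitute, because reversibility is unknown.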